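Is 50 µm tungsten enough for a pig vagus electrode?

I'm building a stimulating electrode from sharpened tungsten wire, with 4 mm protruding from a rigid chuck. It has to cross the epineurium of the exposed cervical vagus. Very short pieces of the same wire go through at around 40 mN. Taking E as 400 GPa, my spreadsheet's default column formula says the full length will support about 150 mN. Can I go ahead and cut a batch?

I would shorten them first. Your 150 mN corresponds to K = 0.7, which assumes the nerve holds the point in place. A vagus is round and mobile. Even a sharp wire can slide across it, and a wire that bites can be carried sideways as the nerve rolls. Contact differs on each attempt, so use the fixed-free value, K = 2.

The buckling load is P = π²EI/(KL)², with I = πd⁴/64 for round wire. Your dependable capacity becomes about 19 mN, an eighth of the spreadsheet figure and only half of what you need.

Rearranging gives a maximum length of L = (π/2)√(EI/F), or about 2.75 mm at 40 mN. That includes no allowance for scatter. Exposing 1.9 mm would give roughly a twofold margin. If you need more reach, use thicker wire and remeasure its penetration force.

Applying this to the vagus extrapolates from sparse ganglion evidence, so try several insertions into fresh nerve under a camera. Puncture shows as a sudden force drop, while buckling shows as bowing without one.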